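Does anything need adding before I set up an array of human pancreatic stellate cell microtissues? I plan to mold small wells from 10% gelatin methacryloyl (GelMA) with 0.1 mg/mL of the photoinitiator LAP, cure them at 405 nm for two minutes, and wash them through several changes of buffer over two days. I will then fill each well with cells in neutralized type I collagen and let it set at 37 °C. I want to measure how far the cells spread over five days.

Your cells arrive after the wells have been cured and thoroughly washed. Human pancreatic stellate cells stop dividing, and many die, when they are exposed to LAP and 405 nm light together, as happens during embedding in GelMA. In your design, the light reaction is long finished and its soluble leftovers have been rinsed away. The collagen around the cells sets by warming, with no photoinitiator.

Make the wells as described, keep the collagen cold while mixing in the cells, and add ordinary medium once it sets. Go ahead with your five-day spreading measurements.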